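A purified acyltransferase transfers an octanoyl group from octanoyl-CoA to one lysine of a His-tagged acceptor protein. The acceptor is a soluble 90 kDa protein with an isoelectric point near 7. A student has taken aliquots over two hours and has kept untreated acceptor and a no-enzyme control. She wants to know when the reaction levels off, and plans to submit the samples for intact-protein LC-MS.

The choice of readout depends on the acceptor. With His-tagged E. coli GcvH, about 16 kDa, it would be a mistake to dismiss SDS-PAGE because octanoylation adds only 126 Da. Small acidic proteins bind SDS poorly, so mass is a weak guide to their mobility, and octanoyl-GcvH runs visibly below the apo form on a 12% gel.

This acceptor, however, is large and near neutral, so the ordinary mass argument applies. The added group is 126/90,000 of its mass, or 0.14%, far less than a routine gel resolves. The student should proceed with LC-MS.

She should desalt the acid-quenched aliquots, acquire their spectra and deconvolute them with identical settings. The untreated acceptor identifies the starting mass, and the product should lie 126 Da above it. The no-enzyme control reveals any uncatalyzed acylation. For each aliquot, the fraction modified is the product intensity divided by the sum of the product and unmodified intensities, provided that the two forms respond similarly. Plotting this fraction against time shows when the reaction levels off.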